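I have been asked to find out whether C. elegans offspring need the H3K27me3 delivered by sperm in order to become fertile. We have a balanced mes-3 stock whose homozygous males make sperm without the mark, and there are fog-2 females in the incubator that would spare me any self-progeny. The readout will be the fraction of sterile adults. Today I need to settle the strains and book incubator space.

My choice of mother matters most. The sterility reportedly requires mothers that are both mes-3/+ and homozygous fem-2(ts), so using fog-2 could remove the sensitization. I will shift mes-3/hT2-GFP; fem-2(b245ts) L4s to 24 °C, take their feminized GFP-positive daughters, and mate and rear at 15 °C. Unmarked sperm should then leave even heterozygous offspring mostly sterile, while marked sperm should not. Evidence for the background requirement is thin, so I can try fog-2 alongside. If those broods are fertile, I will question the mothers and temperatures before crediting zygotic MES-3.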